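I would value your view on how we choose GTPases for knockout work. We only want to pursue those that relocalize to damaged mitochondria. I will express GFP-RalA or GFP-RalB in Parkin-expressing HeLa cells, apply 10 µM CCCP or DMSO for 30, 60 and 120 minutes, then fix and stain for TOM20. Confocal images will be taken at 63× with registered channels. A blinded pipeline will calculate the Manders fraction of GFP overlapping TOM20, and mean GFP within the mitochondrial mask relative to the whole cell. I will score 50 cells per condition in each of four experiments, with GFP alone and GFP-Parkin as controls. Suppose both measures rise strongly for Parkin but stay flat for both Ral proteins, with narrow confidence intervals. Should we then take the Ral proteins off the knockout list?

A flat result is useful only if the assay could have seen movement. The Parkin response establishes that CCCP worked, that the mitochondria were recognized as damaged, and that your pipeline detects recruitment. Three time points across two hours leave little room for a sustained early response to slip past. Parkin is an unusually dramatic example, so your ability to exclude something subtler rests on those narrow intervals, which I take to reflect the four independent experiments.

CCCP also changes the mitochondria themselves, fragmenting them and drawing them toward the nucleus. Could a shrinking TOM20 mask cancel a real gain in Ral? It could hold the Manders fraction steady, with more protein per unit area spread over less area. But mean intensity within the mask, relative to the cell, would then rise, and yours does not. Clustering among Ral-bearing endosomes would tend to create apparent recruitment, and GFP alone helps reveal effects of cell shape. Those endosomes raise another possibility, however, since they add signal only to the extent that they share pixels with TOM20. What would you record if Ral traveled on vesicles that collected next to damaged mitochondria? It is a lipid-anchored protein, so that is a plausible way for it to move. A punctum a few hundred nanometers beyond the edge would fall mostly outside the mask and count the same as one across the cell. Both measures could miss it for the same reason, however narrow their intervals. Parkin coats the mitochondrial surface directly, so it validates detection only of recruitment that overlaps.

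These numbers cannot tell you whether Ral behaves that way, so I would not remove either protein yet. Use the existing images to draw line profiles through mitochondria and neighboring puncta, looking for offset peaks, and quantify punctum-to-mitochondrion distances for CCCP and DMSO at each time. Use randomly repositioned puncta within the same part of the cell as a baseline for perinuclear crowding. A shift toward mitochondria beyond that baseline would earn Ral its place on the list, while unchanged distances together with flat overlap would justify taking it off.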